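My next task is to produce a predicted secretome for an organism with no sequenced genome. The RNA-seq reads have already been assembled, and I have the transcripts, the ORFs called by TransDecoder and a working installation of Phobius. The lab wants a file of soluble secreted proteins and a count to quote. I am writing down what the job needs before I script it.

What matters most is whether each protein begins in the right place, because Phobius expects a signal peptide at the N-terminus. Nobody has verified these starts. TransDecoder can choose an earlier methionine than the cell does, or simply read from the end of the transcript. Either way, a real signal peptide ends up farther in and may be called a transmembrane helix. If I filter immediately, I will lose those proteins without noticing.

So my script needs two passes.

1. I'll give Phobius all the ORFs, 5′-partials included, since the labels don't tell me which starts are right.
2. I'll set aside those with no signal peptide and a helix that opens within the first 70 or so residues.
3. From each helix, I'll walk back toward the N-terminus, stop at the first methionine and remove whatever precedes it. Going in that direction preserves the hydrophobic core. I'll save the coordinates, and call the sequence unresolved if I find no methionine.
4. I'll put the trimmed versions through Phobius and keep an edit only if a signal peptide emerges.
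5. I'll join the two sets of positives, tag the rescues, and finally drop anything that still has a helix.

How far can I trust this? It rests on practical observation, without measured error rates. I'll graph the proportion rescued against where the helix originally began, and look farther in if it hasn't fallen off by 70. Across an unfiltered proteome, I must be especially wary of turning real anchors into false signal peptides. I want homologs that start near my methionine, no conservation in the deleted part, and a second predictor agreeing on cleavage. Any proteomic peptides from the deleted part would count against me.

Alongside the count, I'll give rescued / (rescued + first-pass positives) as the estimated single-pass loss. I'll also note that proteins with unassembled signal peptides, or secreted without one, remain missing.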